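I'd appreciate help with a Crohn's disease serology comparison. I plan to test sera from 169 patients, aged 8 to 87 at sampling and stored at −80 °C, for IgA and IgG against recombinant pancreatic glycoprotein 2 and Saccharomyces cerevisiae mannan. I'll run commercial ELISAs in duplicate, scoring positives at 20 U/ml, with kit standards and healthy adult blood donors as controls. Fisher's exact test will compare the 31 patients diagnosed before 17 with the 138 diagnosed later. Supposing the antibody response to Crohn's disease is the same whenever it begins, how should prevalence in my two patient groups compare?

Let's start with what could separate the groups if the disease provokes the same response in both. We are grouping by age at diagnosis, but the early-onset patients will probably also be younger at sampling, and adult donors cannot tell us the background rate in children. Could youth alone create extra positives?

We can put rough numbers on that. If prevalence is around 30%, groups of 31 and 138 give a standard error of about nine percentage points for their difference, so significance needs a gap approaching twenty points. Background positivity for these antibodies is generally in the single digits, and some of our early-onset patients will be adults by now. Even if half were still children, with a background ten points higher, we would add at most five points. Our youngest patient is also eight, well beyond the infant period of very low IgA.

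We might also wonder about disease duration, since earlier onset can mean more years of illness before sampling. However, anti-mannan antibodies are usually present by diagnosis and fairly stable afterwards. Anti-GP2 levels can vary more, but a large, consistent drift would be needed to open a twenty-point gap, and nothing here suggests one.

We should therefore expect similar prevalence in the two groups for each antibody and isotype, with chance differences of roughly ten points and usually a nonsignificant Fisher's test. A clear excess in the early-onset group would count against your supposition and would be hard to attribute to youth alone.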